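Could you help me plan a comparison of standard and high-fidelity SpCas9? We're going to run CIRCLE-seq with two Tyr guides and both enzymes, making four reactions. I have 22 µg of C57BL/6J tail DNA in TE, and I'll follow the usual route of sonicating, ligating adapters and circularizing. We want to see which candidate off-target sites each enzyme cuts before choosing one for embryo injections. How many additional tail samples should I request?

The number of circles you get from mouse tail DNA depends heavily on the fragmentation workflow. Each reaction takes 250 ng of circles. Sonication calls for 25 µg to make that amount and can still fall well short, so your design would need 100 µg or more. Enzymatic fragmentation with KAPA HyperPlus needs as little as about 3.5 µg per reaction, or 14 µg for all four. Switch to that kit before requesting tissue.

1. Exchange the TE for an EDTA-free buffer as a precaution. Run a short digestion time course to find conditions giving an average of 300 bp.
2. Fragment a spare 3.5 µg under those conditions. End-repair, A-tail and ligate the uracil-containing stem-loop adapter.
3. Digest with lambda exonuclease and exonuclease I, and follow with USER and T4 polynucleotide kinase.
4. Circularize with T4 DNA ligase at a DNA concentration of 5 ng/µL. Clear the linear molecules with Plasmid-Safe DNase.
5. Measure the circles, and go ahead if you have 250 ng or more. Otherwise, examine fragment size and ligation, then calculate the input per reaction as 250 ng divided by the fraction recovered. A recovery of 6%, for example, would mean about 4.2 µg.
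6. Prepare enough circles for all four reactions and pool them, so that both enzymes see the same substrate.
7. For each combination, cleave 250 ng in 100 µL of 1× NEB buffer 3 with 90 nM Cas9 and 90 nM guide.
8. A-tail, ligate the hairpin adapter, treat with USER and amplify. Collect about 2 million 150 bp paired-end reads per library. The Tyr target should rank near the top.

Compare the resulting lists as candidates, since it isn't known how completely this version captures real mutations. Once you have edited mice, sequence amplicons from those sites alongside wild-type controls at over 2,000 reads per site. Judge editing against those controls, allowing for background indels of up to about 0.2% in both groups.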